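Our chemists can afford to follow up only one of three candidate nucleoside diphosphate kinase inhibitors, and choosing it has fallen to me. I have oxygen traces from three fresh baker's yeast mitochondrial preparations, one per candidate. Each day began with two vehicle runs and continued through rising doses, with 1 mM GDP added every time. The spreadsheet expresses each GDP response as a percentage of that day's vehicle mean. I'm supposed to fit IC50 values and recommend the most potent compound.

Every fitted value depends on that vehicle mean, and each mean includes the day's first GDP trace. Stimulation can be about 2.3-fold in that trace and about 1.25-fold for hours afterward, a roughly fivefold difference in increment. Averaging one of each triples the denominator. An inactive compound would then show about a third of control activity at every dose, and I might conclude that its IC50 lies below the tested range.

I'll start by sorting the raw traces by time since isolation and recalculating each response as the post-GDP rate minus its baseline. Each first trace goes in a separate table. That leaves one vehicle run per day, which can reveal a drop but cannot establish a plateau. Any ranking from these files is provisional, and simply randomizing a repeat would move the oversized response onto some other point.

For the deciding runs, I'll do the following.

1. I'll use 2 mM magnesium, 10 mM phosphate and 2 mM ATP, followed by 5 mM succinate, with no phosphorylation inhibitors in the medium.
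2. I'll reserve the first GDP trace as an untreated, separately reported measurement and timestamp everything.
3. From 15–30 minutes afterward, I'll run vehicle until two consecutive increments agree within normal repeatability.
4. I'll intersperse doses and vehicle in balanced order, setting replication by the scatter around an expected increment of only about 50 nmol O/min/mg.
5. I'll confirm stability with a final vehicle run. If responses seem feeble, 1 mM ADP after GDP should bring respiration to around twice baseline.
6. Only afterward will I check that carboxyatractyloside abolishes stimulation, since its carryover could pass for potency.

I'll then fit 100 × dose increment/mean interspersed vehicle increment against concentration. Support for the drop is limited to one laboratory's wild-type strain, so I'll show the chemists our own vehicle time courses alongside the recommendation.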